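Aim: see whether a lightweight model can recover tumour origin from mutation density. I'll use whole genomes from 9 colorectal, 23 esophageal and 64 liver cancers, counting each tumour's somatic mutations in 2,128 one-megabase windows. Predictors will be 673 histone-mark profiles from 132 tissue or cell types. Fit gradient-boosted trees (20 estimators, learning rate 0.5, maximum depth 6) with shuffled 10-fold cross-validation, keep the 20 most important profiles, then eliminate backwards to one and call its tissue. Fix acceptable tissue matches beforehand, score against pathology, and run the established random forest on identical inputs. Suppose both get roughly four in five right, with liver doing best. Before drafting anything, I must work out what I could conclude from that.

I'll trace the signal from the tumour onward. Mutations accumulate unevenly according to chromatin state and replication timing, and megabase counts preserve that broad pattern while discarding finer detail. The model then matches it to reference profiles without seeing the pathology label. Shuffling puts neighbouring windows in both training and test folds, which can flatter the regression fit, but it cannot leak the correct tissue into my final score.

Next, 673 profiles become 20, and then one. Here I wonder about chance, since a small, aggressive ensemble can rank near-identical profiles differently when the folds or seed change. A swap between two liver profiles disappears when I convert the winner to a tissue, as does any swap within my predefined matches. Only swaps across that boundary affect accuracy. I expect some in marginal tumours, but each is worth about one percentage point, and it would take ten or more net losses to change the broad picture. That seems unlikely, and a few reruns will show the spread.

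Finally, the calls are pooled into roughly 77 correct out of 96, and the cancer types get left behind. Liver makes up two thirds of the set, so always answering liver would score 67 percent. My model doesn't know those proportions and chooses among 132 tissue or cell types, so its success is meaningful. Still, if every liver tumour were right, only about 13 of the other 32 would need to be, so I should show each type separately.

I could conclude that the lightweight model recovers the expected tissue in about four fifths of this cohort, broadly comparable to the random forest on identical inputs, and works best for liver. I would report counts by cancer type, paired disagreements and measured runtime. I would stop short of claiming strict equivalence, a precise cell of origin or the same accuracy in other cancers, and the nine colorectal cases give only a rough estimate.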